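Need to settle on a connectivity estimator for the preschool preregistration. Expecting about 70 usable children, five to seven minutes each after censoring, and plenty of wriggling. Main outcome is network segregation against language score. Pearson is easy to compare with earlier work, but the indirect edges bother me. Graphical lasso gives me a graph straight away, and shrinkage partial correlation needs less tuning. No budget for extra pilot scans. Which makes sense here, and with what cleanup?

I'd preregister Pearson as primary. It's more reliable with scans this short, and indirect edges matter little for segregation, which averages over whole networks. Make Ledoit-Wolf partial correlation your sensitivity analysis. Skip graphical lasso, since its sparsity will vary with data quality, and its sparse graphs can stay sensitive to motion, especially if the global signal isn't regressed out before fitting.

1. Use about 100 parcels with fixed network labels.
2. Regress 24 motion terms, white matter, CSF, global signal and drifts below 0.008 Hz together, repeating without global signal as a check.
3. Censor above 0.3 mm framewise displacement, after filtering respiration from the motion estimates if your TR allows, and require five minutes.
4. Define segregation as (within minus between)/within, using unthresholded Fisher z values with negatives zeroed.
5. Covary age, sex, mean displacement and retained frames.

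Seventy children gives 80% power for correlations around 0.33, so keep to one primary test.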